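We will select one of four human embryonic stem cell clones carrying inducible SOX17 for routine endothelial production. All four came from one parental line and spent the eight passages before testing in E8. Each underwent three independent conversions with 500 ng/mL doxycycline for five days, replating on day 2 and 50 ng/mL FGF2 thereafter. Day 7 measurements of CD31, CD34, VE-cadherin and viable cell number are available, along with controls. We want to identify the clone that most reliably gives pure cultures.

Clone rankings can mislead when some candidates were maintained in mTeSR1 and others in albumin-free E8, because the earlier medium may itself shift purity. Here every clone had eight passages in E8. No further adaptation or adjustment for medium is needed, and we will compare the clones directly.

1. We will gate live single cells consistently and verify that controls lacking doxycycline or FGF2 show little CD31.
2. We will calculate the CD31+CD34+ percentage for each conversion. VE-cadherin will be secondary because it can appear before conversion is complete.
3. We will fit purity with clone as the factor of interest and conversion run as a block, reporting differences with confidence intervals and showing every replicate.
4. We will select the clone with the highest mean purity. If the leaders cannot be distinguished, we will favor consistency and then viable yield.
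5. We will verify the selected clone by acetylated LDL uptake, tube formation and ICAM1 induction with TNF-α, then bank it from its current culture.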